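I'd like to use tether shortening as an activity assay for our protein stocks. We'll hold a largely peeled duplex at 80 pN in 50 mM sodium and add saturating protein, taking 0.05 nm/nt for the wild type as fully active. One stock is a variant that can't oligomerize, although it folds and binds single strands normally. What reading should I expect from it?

Misfolding would be the natural fear with a variant, but you say that yours folds normally. I'd look at the tether, which has a relaxed strand attached to the stretched one. In any such structure, joining the two redistributes the force and reduces the stretch, so length can report joining as well as binding.

Your wild type is probably joining the peeled complement to the loaded strand. If that takes oligomers, which remains to be tested, the variant could coat the DNA fully and give a much smaller signal. You would discard a good stock as inactive.

Calculate the load-sharing contribution before adopting that standard. A strand's extension at 80 pN minus its extension at 40 pN is about 0.05 nm/nt, so your benchmark needs no compaction at all. Then compare both proteins on a true single strand, made by digesting away the complement, at the same force and salt. If coupling explains a gap between them, it should largely close. In that case, run your stock assay on the single strand, trying about 10 pN for a larger signal.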